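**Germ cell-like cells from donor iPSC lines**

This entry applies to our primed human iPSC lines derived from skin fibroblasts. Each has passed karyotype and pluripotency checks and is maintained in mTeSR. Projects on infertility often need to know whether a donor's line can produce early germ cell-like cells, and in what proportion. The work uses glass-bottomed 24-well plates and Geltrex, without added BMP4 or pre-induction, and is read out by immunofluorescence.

Add 4% Geltrex about 2 hours after seeding, with ROCK inhibitor still in the medium. Saving this addition for the next day's inhibitor withdrawal is convenient, but it gives epiblast-like or amniotic cysts without germ cell-like cells. Neither a different density nor a thicker gel bed compensates.

1. **Coat wells with 1% Geltrex for at least one hour at 37°C.** This supports attachment, and no gel bed is required.
2. **Seed 30,000 single cells/cm² in mTeSR with 10 µM Y-27632, and incubate at 37°C.** Write the time on the lid, because all later steps count from it.
3. **At 2 hours, replace the medium with mTeSR containing 4% (v/v) Geltrex and 10 µM Y-27632.** A plate seeded at 13:00 is due at 15:00 that afternoon. This timing produces mixed cysts in which amnion-like cells induce their neighbours. Mix cold to prevent gelling, and pipette gently because attachment is recent. The inhibitor keeps dissociated cells alive.
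4. **At 24 hours, change to overlay without Y-27632.** The cells no longer need its protection.
5. **Refresh the overlay every day.** Include Geltrex to maintain the matrix, and avoid BMP, WNT and TGF-β/NODAL inhibitors, which suppress specification.
6. **Give one control well 500 nM LDN193189 for the first two days.** Blocking BMP signalling provides a negative reference.
7. **Fix spare wells to follow progress.** ISL1 should appear by 24 hours, followed by SOX17-positive, ISL1-negative cells at around 36 hours.
8. **Stain for TFAP2C, SOX17 and NANOG together on day 3.** SOX17 also labels endoderm, and cyst shape is only a guide. Report positive cells over total cells. A few percent is typical, with roughly a fifth positive for both TFAP2C and SOX17 by day 8.

If most cysts are uniform, review overlay time and concentration first. The exact optimum is unproven, so test 2, 12 and 24 hours for each new donor line or matrix lot, choosing by day 3 marker counts.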